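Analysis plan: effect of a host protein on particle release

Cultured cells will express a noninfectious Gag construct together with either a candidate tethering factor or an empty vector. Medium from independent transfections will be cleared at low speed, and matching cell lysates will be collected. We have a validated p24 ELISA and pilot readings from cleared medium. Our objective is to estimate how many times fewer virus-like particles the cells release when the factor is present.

The primary endpoint will be the ratio of pelleted p24. The ELISA also detects capsid outside particles, which a tether need not retain. Most antigen in restricted medium may therefore be non-pelletable, and a five- to eightfold difference could conceal a particle effect of roughly twenty- to fortyfold. Neither close replicates nor equal Gag expression excludes this. Because findings vary among laboratories, we will measure the discrepancy in our cells and apply no borrowed correction factor.

1. We will reserve an input aliquot of every cleared sample and centrifuge equal volumes of the remainder at 23,000 g for three hours.
2. We will assay input, pellet and remaining supernatant, multiplying each concentration by its corresponding volume. The two fractions must add up to the input within assay error, since losing a small pellet would inflate restriction.
3. We will calculate f = pellet antigen / input antigen for each condition.
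4. We will report the vector-to-factor pellet ratio, accounting for cellular Gag. Before that adjustment, pellet ratio = unfractionated ratio × f(vector) / f(factor).
5. We will immunoblot serial dilutions of the vector pellet to find the dilution whose capsid band matches the restricted pellet. We will also compare Gag processing, because many ELISAs detect uncleaved Gag poorly.

Unfractionated ratios will be accepted as particle ratios only if the measured f values are similar. Pilot readings without leftover medium will be reported as fold changes in supernatant antigen, with a statement that the particle effect is probably at least as large and possibly several times larger. They will not be converted into percentages of particles retained.

Interpreting pellet antigen as particle number assumes comparable Gag content per particle. Any added comparison with and without an antagonist will estimate only the restriction that the antagonist relieves.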